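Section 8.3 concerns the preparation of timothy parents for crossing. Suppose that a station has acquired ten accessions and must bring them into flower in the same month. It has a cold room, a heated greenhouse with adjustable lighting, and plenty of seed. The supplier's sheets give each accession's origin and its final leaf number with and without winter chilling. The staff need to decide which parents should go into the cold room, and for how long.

Base the decision on whether and when chilled and unchilled plants head at one stated photoperiod. The supplier's leaf numbers cannot do this job. Although a clear fall supports a response, timothy often keeps nearly the same count when cold advances heading by a month or is indispensable for it. A flat count leaves the requirement undetermined, and origin offers only a hint.

Begin with vegetative plants, including a known northern and a known southern accession. Hold them at 4–6 °C under short days for 0, 2, 10, 12 or 15 weeks, scheduling backwards from a common transfer date.

After transfer, provide 15–20 °C and 16 h of light. This choice strongly affects the answer. Northern material that depends on cold at 16 h may flower freely without it at 20 h, so a 20 h bench serves only as a supplementary test. At 12 h, expect no flowering even after chilling.

Inspect the plants for about 100 days. Report the date each one heads, the proportion heading and the number that never head. Then assign each tiller to a class. Vegetative tillers have no extended stem, elongating tillers have palpable nodes but a vegetative apex, and generative tillers carry an inflorescence. Unchilled northern plants often elongate without flowering, so dissect uncertain apices. Express generative tillers as a percentage of main tillers and of side tillers separately, since the main tillers alone can understate the whole plant's need.

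Label a parent unresponsive when heading is equally prompt and complete without cold, facultative when cold hastens or increases it, and cold-requiring when it occurs only after cold. Quote the photoperiod with each label. The saturating treatment is the shortest beyond which dates and generative percentages improve no further. Retest under longer days if nothing heads.

These recommendations have a small experimental base, and an accession can behave differently between runs. Confirm that the reference accessions separate, and repeat the trial before fixing the crossing calendar.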